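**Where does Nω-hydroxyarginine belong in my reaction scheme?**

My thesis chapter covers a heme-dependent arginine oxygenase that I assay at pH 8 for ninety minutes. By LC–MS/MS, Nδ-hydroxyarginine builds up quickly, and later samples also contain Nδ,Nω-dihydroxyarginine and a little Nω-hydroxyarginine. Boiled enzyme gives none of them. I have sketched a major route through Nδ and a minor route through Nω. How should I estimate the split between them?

**Best answer**

First find out whether the minor route exists. Your dihydroxy product can fall back to monohydroxyarginine unaided, so the Nω compound could lie downstream of it. Boiled enzyme never makes that product, which leaves your control blind to its decay.

Repeat the assay, quench, remove protein, add an internal standard and inject straight away. Then **leave those vials at room temperature and measure them again** that evening, the next day and a week later. Distinguish the isomers with fragments checked against standards, since they may coelute. Whichever gains while dihydroxyarginine fades has a source other than your enzyme.

The evidence behind this explanation is slim, and slow decay would not rule out direct Nω hydroxylation. Estimate the contribution to fresh samples as f·k·∫D dt over incubation and handling. Here D is the calibrated dihydroxy concentration, k is its first-order decay constant, and f is Nω isomer gained per dihydroxy molecule lost. Also try each isomer as substrate.

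If decay explains the signal, replace your minor route with a dashed arrow from dihydroxyarginine, labeled as proposed nonenzymatic breakdown.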